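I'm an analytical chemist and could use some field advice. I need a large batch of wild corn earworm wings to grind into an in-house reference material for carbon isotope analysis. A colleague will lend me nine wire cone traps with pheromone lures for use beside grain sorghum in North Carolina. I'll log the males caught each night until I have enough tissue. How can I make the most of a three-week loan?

Cover the whole trap, both cone and collector, with white cheesecloth. It is natural for a chemist to think only about the lure, but the moths rely on eyesight too, despite flying in the dark. Beside North Carolina sorghum, white cloth brings in more males than exposed wire does.

Your yield could be about 1.4, 1.8 or five times the bare yield. The cause of that range has yet to be worked out, so don't size your batch on the top figure.

Use the first six nights to verify the benefit. Prepare three white traps, three bare ones and three in yellow, which can be at least as good as white. Choose dyed and fixed fabric, washed with no detergent. Put one of each in three blocks, with 20 m between traps. Rotate their places nightly, interchange the lures, and express each type's catch as a percentage of that night's total.

Finish the loan with a cloth that regularly leads bare wire, or take the cloth off if neither does.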